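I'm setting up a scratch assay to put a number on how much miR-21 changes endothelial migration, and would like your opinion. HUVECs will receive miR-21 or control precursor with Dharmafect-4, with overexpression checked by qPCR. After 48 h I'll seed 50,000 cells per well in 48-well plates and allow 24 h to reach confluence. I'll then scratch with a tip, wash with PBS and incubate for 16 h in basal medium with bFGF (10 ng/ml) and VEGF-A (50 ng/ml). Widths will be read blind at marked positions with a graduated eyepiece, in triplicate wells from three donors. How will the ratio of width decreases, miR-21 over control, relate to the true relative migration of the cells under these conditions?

My first thought is that division could help fill the gap, so an effect of miR-21 on proliferation might pass for migration. HUVECs double roughly daily in complete medium, but these start confluent and spend only 16 h in basal medium with two growth factors. Cells released from contact inhibition need most of that time just to reach mitosis, so I'd guess at roughly 5–10% more cells. Even halving that changes cell number by only a few percent, and edge advance depends mainly on crawling and spreading.

Could the gap run out? A tip leaves roughly 600–900 µm. Two edges advancing at roughly 10–15 µm/h in this lean medium cover 320–480 µm, so I expect it to remain open. Only a narrow scratch or unusually fast cells would close it and compress the ratio.

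I also wonder whether the precursor lasts, since migration occurs 72–88 h after transfection. Loaded miRNA generally persists for days, and two or three divisions should leave a large excess.

So I expect your ratio to approximate the true relative migration, with proliferation contributing a few percent at most. A ratio of 0.7 would mean about 30% less migration over those 16 h.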